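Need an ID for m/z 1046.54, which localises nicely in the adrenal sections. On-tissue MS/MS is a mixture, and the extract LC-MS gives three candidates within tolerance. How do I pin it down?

My first bet is angiotensin II, whose protonated ion is 1046.542 and which fits the adrenal, particularly the zona glomerulosa. It is also a common calibrant, so check an off-tissue area and a matrix blank.

Remeasure on tissue by FT-ICR or Orbitrap with internal calibration, aiming for under 2 ppm, which may eliminate candidates. Then run synthetic standards of the survivors, matching LC retention and fragmentation, and image two or three unique fragments of each by MS/MS. For angiotensin II, try 263.14 and 784.41. The right fragments will reproduce your distribution even in a mixed spectrum.

If that remains ambiguous, use ion mobility, or microdissect positive and negative regions for targeted LC-MS with labelled standards. More than one candidate may contribute.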